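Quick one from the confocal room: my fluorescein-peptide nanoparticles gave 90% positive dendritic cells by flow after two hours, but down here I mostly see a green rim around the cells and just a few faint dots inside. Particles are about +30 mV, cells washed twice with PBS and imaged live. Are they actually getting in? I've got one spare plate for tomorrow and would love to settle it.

Some probably are, but much of your 90% is likely surface binding, since PBS won't remove +30 mV particles. The confocal may also undersell uptake, because fluorescein dims in acidic endosomes.

Split tomorrow's plate between two hours at 37 °C and a binding-only control, moving those cells to tubes on ice before dosing. Keep some untreated cells too. Read each by flow, then again immediately after adding trypan blue to about 0.1% to quench external fluorescein. Signal surviving at 37 °C above the quenched cold control is your uptake. Compare median intensities, as percent positive saturates easily, and gate out dead cells with DAPI, since trypan fluoresces red.

Save a well for z-stacks with a far-red membrane stain, before and after adding 20 mM ammonium chloride at fixed settings. Dots that brighten within minutes are in acidic compartments inside the cell. You could try that on today's dish now.

If trypan leaves the cold control bright, try three washes with heparin at about 0.5 mg/mL. Include a free labelled peptide well if you can, since released peptide also makes dots.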